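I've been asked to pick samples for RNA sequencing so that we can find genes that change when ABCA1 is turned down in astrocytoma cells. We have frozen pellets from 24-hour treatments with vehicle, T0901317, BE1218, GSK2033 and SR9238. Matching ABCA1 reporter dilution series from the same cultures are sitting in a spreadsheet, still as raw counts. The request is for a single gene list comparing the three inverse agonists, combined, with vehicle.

I should score the reporter data first and build the sequencing contrast from those scores. The gene list depends on every member of the "down" group really lowering ABCA1, which a shared label and scaffold cannot guarantee. BE1218 may partially induce it while GSK2033 and SR9238 suppress it. Combining opposite responses would shrink fold changes, inflate variance and hide the genes we want.

For each ligand I'll calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) at the concentration used for the pellets. Only clearly negative compounds enter the suppressor contrast. A partial inducer gets its own group, and anything indistinguishable from vehicle stays out. The case for BE1218 as an inducer is limited and conflicts with earlier reports, so our readings will settle its place.

I'll confirm direction by ABCA1 qPCR and check viability before submitting samples. SRC1 recruitment to LXRβ would be useful supporting evidence. I'll also keep each compound identifiable in the analysis, because GSK2033 reportedly activates PXR, FXR and RXR, and some hits may have nothing to do with LXR.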